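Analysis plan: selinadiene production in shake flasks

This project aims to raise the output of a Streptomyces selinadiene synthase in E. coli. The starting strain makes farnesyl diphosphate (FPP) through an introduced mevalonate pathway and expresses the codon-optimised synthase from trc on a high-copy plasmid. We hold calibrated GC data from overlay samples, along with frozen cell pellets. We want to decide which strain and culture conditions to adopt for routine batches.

The first comparison will be T7 against trc as the synthase promoter, ahead of any work on the medium. High copy number and optimised codons do not guarantee enough enzyme, and a shortfall can cost about two-thirds of the attainable titre. Extra synthase probably helps twice, by converting FPP faster and by easing its inhibition of mevalonate kinase.

1. Both strains will use DH1(DE3), which supplies T7 RNA polymerase, with the pathway to FPP under lacUV5 on a medium-copy p15A plasmid. The synthase will sit alone on a compatible, higher-copy ColE1-type plasmid under either promoter.
2. Independent colonies will be grown in flasks one-quarter full of Terrific Broth with 4% glycerol. After induction, cultures will spend 72 hours at 30°C under one-fifth volume of nonane. These are starting conditions and may not be optimal.
3. Each strain will receive several IPTG concentrations. Because IPTG drives both modules, this series cannot replace the promoter change.
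4. Overlays will be sampled at 24, 48 and 72 hours. Titre will equal overlay concentration × remaining overlay volume ÷ aqueous volume, so that evaporation does not inflate it. The primary outcome will be the T7-to-trc ratio at 72 hours.
5. Soluble synthase and intracellular FPP will be measured in fresh samples. Higher titre with more enzyme and less FPP will be read as relief of a synthase limit. Persistently high FPP will prompt checks of folding and catalytic rate. Low FPP without extra product will direct us to precursor supply or expression burden.
6. The better strain will advance to medium refinement and preparative batches. Its overlay will be dried, concentrated under reduced pressure and purified on silica with hexanes.

Support for this design is limited to a few enzymes in batch culture, so adoption will depend on our measured ratio.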